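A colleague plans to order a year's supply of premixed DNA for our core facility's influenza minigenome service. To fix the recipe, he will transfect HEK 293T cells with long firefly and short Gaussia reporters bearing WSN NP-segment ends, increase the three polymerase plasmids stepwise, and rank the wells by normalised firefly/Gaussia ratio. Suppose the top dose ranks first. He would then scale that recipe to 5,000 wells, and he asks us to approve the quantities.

The quantities should not be approved on that ranking. In this system, increasing polymerase without nucleoprotein (NP) lowers raw expression, particularly of firefly, while the normalised ratio moves towards balance. His winning recipe could leave the facility with a year's supply of a mix that gives less firefly than the starting one.

The pilot needs NP to rise in step with PB1, PB2 and PA. That increases raw firefly and improves the ratio roughly tenfold, although some suppression may remain. He should start from 50 ng of each support plasmid and each reporter in 96-well plates, titrate the four support plasmids upwards, and level total DNA with pUC18. Every dose needs quadruplicate wells of each reporter alone and of the pair, read at 24 hours.

He can still divide the paired firefly/Gaussia ratio by the single-reporter ratio, but he must also compare all four raw signals with baseline. The order should use the dose that lifts raw firefly highest in paired wells, with each plasmid amount, including the increased NP, multiplied by 5,000.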